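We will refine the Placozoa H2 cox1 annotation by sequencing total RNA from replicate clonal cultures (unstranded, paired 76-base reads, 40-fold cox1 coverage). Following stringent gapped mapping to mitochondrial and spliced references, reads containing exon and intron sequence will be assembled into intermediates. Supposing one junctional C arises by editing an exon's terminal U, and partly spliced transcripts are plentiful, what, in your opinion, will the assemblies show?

If I imagine this ending in a wrong annotation despite agreeing cultures, I would suspect alignment, because every replicate shares the same references and software. A gapped mapper could explain the unexpected C by borrowing any convenient C from the intron, creating a one-base exon. A single base has no mapping specificity, so that placement alone proves nothing.

Could that error also produce convincing intermediates? A real microexon would give reads in which the upstream exon joins the C and continues into the intron sequence following it, or the reciprocal arrangement. With 76-base reads, I can demand 20 or so matching bases on each side. Misplacing one base cannot manufacture those flanks. Template switching could create an occasional chimera, but is very unlikely to produce both arrangements repeatedly at the same internal C. With plentiful intermediates and 40-fold coverage, inspecting the raw reads should settle this.

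I also wonder whether stringent mapping would discard edited reads as mismatches. That matters only if no mismatch is tolerated and the spliced reference lacks the C, so I would include both versions.

I therefore expect the assemblies to support editing, with no separate microexon. Reads retaining this intron should run from the exon into its contiguous genomic sequence, showing U (read as T) at the terminal position, or some C if editing precedes splicing. Spliced reads should join the two exons directly, with C replacing that U and no added base, perhaps alongside some unedited copies.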